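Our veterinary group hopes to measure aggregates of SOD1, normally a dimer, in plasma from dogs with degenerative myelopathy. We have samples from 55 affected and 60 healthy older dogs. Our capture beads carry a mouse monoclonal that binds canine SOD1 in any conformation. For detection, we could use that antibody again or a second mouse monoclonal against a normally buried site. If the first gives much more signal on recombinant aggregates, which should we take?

Leave the choice open until you have tried both in dog plasma. In human plasma assays for p53, which is also normally oligomeric, using one conformation-insensitive antibody twice can make controls read almost as high as patients, despite a stronger recombinant signal. That makes it a risk for canine SOD1, but doesn't establish that your second antibody is better. Finding out takes about one plate.

1. Confirm that both pairs respond to recombinant aggregates. Don't rank them on this, because purified protein cannot show plasma background.

2. Pick about ten affected and ten healthy dogs, with similar ages and sample handling.

3. Measure every sample with both pairs at the same plasma dilution, and include blanks for each pair.

4. Plot the individual readings. For each pair, ask whether healthy dogs sit near the blank and how much they overlap with affected dogs. This is the comparison that matters most.

5. If healthy dogs read high, retest a few with excess non-immune mouse IgG. In separate wells, test them using capture beads coated with an irrelevant antibody of matching isotype.

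6. If the IgG abolishes the signal, or the irrelevant beads reproduce it, something such as anti-mouse antibody may be bridging the reagents. Improve the blocking and repeat steps 3 and 4.

7. If neither happens, native dimers become a more plausible explanation, because a same-antibody sandwich can count anything with two accessible copies of its epitope. Size-fractionate the plasma before attributing the signal to them.

8. Make the choice. If neither pair distinguishes the groups, hold back the remaining samples. If the same-antibody pair keeps healthy dogs near the blank and separates them from affected dogs, keep it. Otherwise, commit the cohort to the pair with better separation, even at the cost of signal.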